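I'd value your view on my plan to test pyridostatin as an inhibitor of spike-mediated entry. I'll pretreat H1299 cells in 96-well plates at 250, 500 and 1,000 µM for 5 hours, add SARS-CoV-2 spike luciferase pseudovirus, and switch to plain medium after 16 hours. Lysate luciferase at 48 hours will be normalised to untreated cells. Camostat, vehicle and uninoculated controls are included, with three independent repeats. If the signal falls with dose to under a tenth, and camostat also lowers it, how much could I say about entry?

Let's start with what the luminometer sees, which is active luciferase in the whole well. To get light, we need entry, but we also need surviving cells that express the reporter, and, with a lentiviral vector, reverse transcription and integration. Losing any of these lowers the reading.

Now let's imagine that pyridostatin does nothing to entry. It stabilises G-quadruplexes throughout the genome, causing DNA damage and growth arrest at low micromolar concentrations. We are applying roughly a hundred times that for 21 hours, and changing the medium won't undo the damage. Could that remove nine tenths of the signal? At these doses, cell loss and depressed expression easily could, and both would deepen with dose. Quadruplex binding could also hinder the vector after entry, so even surviving cells may under-report.

Would our controls notice? Vehicle tests the solvent, and uninoculated wells give the background. Camostat supports protease-dependent entry in these cells, but it says nothing about why another compound dims them. Normalising to untreated wells leaves any toxicity in the result.

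So we could say almost nothing about entry, and toxicity would be the likeliest explanation. We should titrate from about 0.1 µM upwards, measuring ATP and cell number on matched plates at 48 hours. We should also test the same vector bearing VSV-G, and add the drug after entry in separate wells. We could claim an entry effect if the spike signal falls at doses that spare the cells and the VSV-G signal, and late addition does little.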